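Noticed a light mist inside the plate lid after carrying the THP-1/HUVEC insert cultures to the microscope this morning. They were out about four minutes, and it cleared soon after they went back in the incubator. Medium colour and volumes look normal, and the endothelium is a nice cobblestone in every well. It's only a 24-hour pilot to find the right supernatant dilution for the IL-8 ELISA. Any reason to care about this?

No, that's ordinary condensation. The thin lid cools faster than the medium when the plate leaves the incubator, so water vapour settles on it and then evaporates as the lid warms up again. The amount of water is tiny, and four minutes on the microscope should make no meaningful difference to IL-8. With normal volumes and a good cobblestone monolayer, carry on and collect at 24 hours as planned.

A few things will help you get the dilution from a single ELISA plate:

- Sample the same compartment each time, and keep insert and lower well supernatants separate if you collect both, because their concentrations can differ.
- Spin at about 300 to 500 g for five minutes to remove THP-1 cells, then freeze small aliquots at minus 80 °C if you aren't assaying that day.
- Try neat, 1:10, 1:100 and 1:1,000 in the kit diluent for your lowest and highest expected conditions, since stimulated cultures can reach tens of ng/mL or more. Include a medium-only blank.
- Choose a dilution that lands near the middle of the standard curve, and check that any neighbouring dilution in range gives a similar corrected value. Controls and stimulated samples may need different dilutions.

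If the mist ever blurs your pictures, swap in a warm, dry, sterile lid in the hood just before imaging.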